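Read hastily, a positive binding test says that a mutation has left two proteins' attachment intact. But a fragment of the protein Alix holds its partner at two sites, and when one grip breaks, the other keeps the test positive. Any test that can be passed in two ways may overlook the loss of one.

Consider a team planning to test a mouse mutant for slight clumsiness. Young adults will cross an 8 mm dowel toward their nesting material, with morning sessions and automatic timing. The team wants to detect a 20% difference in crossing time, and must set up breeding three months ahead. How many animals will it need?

A sample size calculation presumes that the defect will move the chosen number. If something else holds that number steady, replication merely gives a more precise picture of apparent health. Walking is the broken grip here, and crawling the surviving one. A mouse that shuffles along on its belly can arrive as promptly as one that steps neatly, so even a large colony might yield a false all-clear. Laboratories have had differing results, which makes this something to test before breeding.

The team should film a pilot on 12, 10, 8 and 6 mm beams, since only the intermediate ones, or only the finest, may expose a difference. It should classify every trial blind as walk, crawl or fail, then compare walking success, times and slips, checking crawled against walked times on each beam. It can then size the experiment around the proportion of mice that walk most of their trials, counting failures as attempts, and using Fisher's exact test at a threshold of 0.0125 for each of the four diameters.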